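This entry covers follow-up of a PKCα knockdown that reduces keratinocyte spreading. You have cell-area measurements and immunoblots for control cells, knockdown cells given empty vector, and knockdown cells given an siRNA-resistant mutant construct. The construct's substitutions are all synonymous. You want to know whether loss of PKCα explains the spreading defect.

1. Treat this as ordinary rescue, because the encoded protein is wild type.
2. Match endogenous expression, because excess protein can distort spreading.
3. Compare against empty vector, because restored spreading supports an on-target effect.
4. Reserve multiple substitutions and ATP titrations for testing catalysis, where one mutant's failure can mislead. Inactive D463N is primed but binds ATP over 1,000-fold more weakly and behaves abnormally, whereas inactive D463H mimics or exaggerates wild type. Results elsewhere are mixed, so verify that contrast if you use those alleles.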